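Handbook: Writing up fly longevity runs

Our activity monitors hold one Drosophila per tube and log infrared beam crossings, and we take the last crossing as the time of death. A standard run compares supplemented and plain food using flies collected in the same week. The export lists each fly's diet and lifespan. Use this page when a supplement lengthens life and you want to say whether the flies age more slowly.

Most people first fit a Gompertz curve and report whichever parameter changes significantly. That verdict may not survive another run.

1. Report the hazard ratio and survival curves first, because overall benefit can repeat while its division between slope and baseline shifts sharply.
2. Repeat with independently reared flies, because even tight intervals omit variation between runs.
3. Fit runs separately, since pooling hides disagreement. Label the supplement only when the parameter effects match in direction and rough size.

This caution rests on limited mouse evidence, so record how well our runs agree.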